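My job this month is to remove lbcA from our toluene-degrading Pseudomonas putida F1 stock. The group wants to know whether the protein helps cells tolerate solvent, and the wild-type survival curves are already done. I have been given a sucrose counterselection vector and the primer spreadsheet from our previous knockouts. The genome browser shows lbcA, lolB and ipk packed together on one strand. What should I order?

The spreadsheet would lead me to an unmarked in-frame deletion, but lolB and ipk are essential. Keeping the frame protects translational coupling. It does nothing for a promoter buried in lbcA, and the shortened message could be unstable. I might spend the month picking wild-type colonies.

The corresponding P. aeruginosa gene has proved removable with a forward-facing gentamicin cassette, though not with a reversed one or an in-frame deletion. I will follow that precedent.

I need primers that put aacC1, with its promoter and without a terminator, between my arms and pointing toward lolB. The downstream arm must include lolB's ribosome-binding site and start codon. I will resolve integrants on sucrose plus gentamicin, then confirm by PCR that both the backbone and intact lbcA are gone. The marker stays, since its promoter may be keeping the cells alive.

That explanation is untested, and F1 may behave differently. I will compare lolB and ipk RNA with wild type, and require lbcA alone to reverse any solvent sensitivity.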